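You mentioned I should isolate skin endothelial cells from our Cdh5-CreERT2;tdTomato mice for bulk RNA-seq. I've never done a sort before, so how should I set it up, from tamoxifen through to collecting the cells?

I'd sort live, CD45-negative cells positive for both tomato and CD31, since this driver can also label some blood cells and nerve sheath cells. Book a pilot with your flow core first.

Give tamoxifen at 75 mg/kg intraperitoneally in corn oil for five days, then wait about two weeks. Match sex and hair cycle stage, and plan four or five mice per group, mixing groups across sort days.

Shave and finely mince the back skin, then shake for 45 to 60 minutes at 37°C in about 2 mg/mL collagenase IV, 1 mg/mL dispase and 0.1 mg/mL DNase I. Drop the dispase if CD31 staining suffers. Filter at 70 then 40 µm into cold PBS with 2% serum, Fc block, stain with CD31-APC and CD45-FITC for 25 minutes on ice, wash and add DAPI. Avoid PE, which overlaps tomato, and include podoplanin if you want to exclude lymphatics.

Bring unstained Cre-negative cells, single-color controls and a sample lacking only the CD31 antibody. Using a 100 µm nozzle, collect 10,000 to 50,000 singlets per mouse into TRIzol LS, keeping three volumes per volume of sample, then mix and freeze on dry ice. Sort a few into buffer to check purity, and use a low-input library kit.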